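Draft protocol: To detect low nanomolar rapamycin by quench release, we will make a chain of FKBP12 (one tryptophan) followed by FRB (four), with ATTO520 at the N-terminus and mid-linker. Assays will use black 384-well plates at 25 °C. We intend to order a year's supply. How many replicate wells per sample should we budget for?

Comments: Replication depends on the gap between blank and positive, which here is set by molecular layout. Quenchers out of reach, or quenchers that never let go, can narrow that gap. At constant noise, halving it takes about four times as many wells.

Leading with FKBP12 probably limits tryptophan contact, and the linker dye reduces the response, possibly through ligand-independent quenching between dyes. You would spend the year averaging an unnecessarily small signal.

Before budgeting, change to one N-terminal dye followed by the tryptophan-rich domain:

1. Build the amber tag, an eight-residue spacer, FRB, an unlabelled fifteen-residue linker, FKBP12 and a purification tag, in that order.
2. Titrate a small batch alongside solvent controls, expecting about 1.5-fold brightening at saturation and an EC50 near 4 nM.
3. Calculate replicates from the signal and scatter at your lowest required concentration.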